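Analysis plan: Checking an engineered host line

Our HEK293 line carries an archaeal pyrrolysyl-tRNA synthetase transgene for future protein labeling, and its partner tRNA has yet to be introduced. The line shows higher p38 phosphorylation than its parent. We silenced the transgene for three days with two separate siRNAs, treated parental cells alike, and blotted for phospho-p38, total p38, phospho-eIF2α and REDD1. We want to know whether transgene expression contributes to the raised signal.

The silenced enzyme is foreign and supplies no charged tRNA that these cells need. Prolonged loss of a native synthetase can severely reduce translation despite normal phospho-eIF2α and REDD1, which calls for direct labeling. Here the native enzymes are untargeted, so that concern does not apply.

We will make the standard comparison of phospho/total p38 against non-targeting siRNA across independent transfections, reporting both signals. A decrease with both siRNAs in the engineered line, but not its parent, will support a contribution from the transgene.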